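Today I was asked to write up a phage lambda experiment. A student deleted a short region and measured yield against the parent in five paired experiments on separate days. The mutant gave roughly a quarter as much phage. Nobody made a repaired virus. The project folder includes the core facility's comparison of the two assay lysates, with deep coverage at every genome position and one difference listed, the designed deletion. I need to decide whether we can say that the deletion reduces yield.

My first thought is whether anything else separates these phages. That worry applies when stocks have been checked only at the edited site. Plaque purification can fix an unrelated variant, passage can add more, and tubes can be confused, so a highly repeatable difference may have nothing to do with the edit.

The facility's comparison settles that here. It covers the entire genome, it was done on the lysates that went into the assays, and it finds only the deletion as designed. A parent that matches this well can stand in for a repaired virus. I have no reason to build one or to order more sequencing, so I will do the ordinary analysis.

1. I will calculate each titre as the plaque count divided by the product of the volume plated in millilitres and the dilution, expressed as a fraction.
2. I will average duplicate plates within each experiment, since the five days are my independent replicates.
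3. For each day, I will subtract the parent's log10 yield from the mutant's log10 yield, which preserves the pairing.
4. I will take the mean and standard deviation of those five differences. The 95% confidence interval is the mean plus or minus 2.776 times the standard deviation divided by the square root of five.
5. I will raise ten to the power of the mean and of each limit, giving the ratio of mutant to parent yield and its interval.
6. I will report that ratio, plot all five pairs, and cite the facility's comparison in the methods.

Provided the interval lies below one, I will write that the deletion reduces yield under these conditions. I will phrase the claim in terms of the deleted region, because removing DNA can also affect overlapping or neighbouring genes. I can start the draft today.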